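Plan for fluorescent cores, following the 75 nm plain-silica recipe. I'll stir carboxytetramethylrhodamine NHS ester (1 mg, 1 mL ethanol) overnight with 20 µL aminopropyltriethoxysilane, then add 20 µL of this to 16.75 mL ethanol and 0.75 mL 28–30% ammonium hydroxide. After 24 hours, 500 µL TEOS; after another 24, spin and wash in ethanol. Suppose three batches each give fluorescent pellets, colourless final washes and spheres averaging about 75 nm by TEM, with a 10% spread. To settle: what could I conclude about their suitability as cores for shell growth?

They would be suitable cores for shell growth: fluorescent, reasonably uniform and reproducible at the intended size.

Could the label shift nucleation or growth away from the plain recipe? The 20 µL aliquot carries roughly 1.7 µmol of aminosilane and 0.04 µmol of dye, against about 2.2 mmol of TEOS. That is under 0.1 mol% of the silane, and the added amine is negligible beside roughly 11 mmol of ammonia. Little effect is expected, and TEM on the labelled particles themselves already gives 75 nm in all three batches.

Fluorescent pellets with colourless final washes indicate that the dye is retained and loose dye has largely been removed. A 10% spread is ordinary for Stöber particles this small, and the surface will be essentially plain silica, ready to accept more TEOS.

Go ahead with shells. Keep the cores dispersed in ethanol, calculate TEOS from the core mass and target shell volume, and add it gradually. Take thickness as half the increase in mean diameter over each batch's own cores.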